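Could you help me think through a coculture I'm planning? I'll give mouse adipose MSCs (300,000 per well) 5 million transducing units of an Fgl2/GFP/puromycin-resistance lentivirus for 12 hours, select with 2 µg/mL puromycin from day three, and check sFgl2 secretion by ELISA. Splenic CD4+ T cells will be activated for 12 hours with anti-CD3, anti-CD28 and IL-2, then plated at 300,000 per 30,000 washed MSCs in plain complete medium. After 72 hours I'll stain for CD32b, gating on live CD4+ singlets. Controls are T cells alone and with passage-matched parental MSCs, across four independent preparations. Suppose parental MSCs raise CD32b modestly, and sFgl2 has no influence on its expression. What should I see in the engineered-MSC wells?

The readout is antibody fluorescence on live CD4+ singlets, so it reflects accessible CD32b plus any stray signal. If sFgl2 does nothing to expression, a difference between the MSC groups would need another source.

One candidate is the engineering itself. Roughly 17 transducing units per cell, followed by puromycin, could stress the MSCs or select an unusual subset, and parental cells do not control for that. However, this dose should transduce a substantial share of the population, limiting any bottleneck. Vector responses generally subside, and washing removes free virus and drug. A clear difference would require a lasting change in the particular activity that induces CD32b, which is unlikely in healthy, recovered cultures.

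Another is that sFgl2 binds CD32b and could mask the antibody epitope. That requires high occupancy, an overlapping site and persistence through staining washes, an unlikely combination with only 30,000 secreting cells. GFP could also add signal, but the CD4 and singlet gates exclude most MSCs and conjugates, and any transferred fluorescence should matter little with a well-separated CD32b fluorophore.

The engineered wells should therefore show about the same modest CD32b rise over T cells alone as the parental wells, even though the ELISA confirms increased sFgl2 secretion. The informative comparison is engineered against parental MSCs. If a reproducible difference did appear, a matched GFP/puromycin vector control would be needed before crediting it to Fgl2.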